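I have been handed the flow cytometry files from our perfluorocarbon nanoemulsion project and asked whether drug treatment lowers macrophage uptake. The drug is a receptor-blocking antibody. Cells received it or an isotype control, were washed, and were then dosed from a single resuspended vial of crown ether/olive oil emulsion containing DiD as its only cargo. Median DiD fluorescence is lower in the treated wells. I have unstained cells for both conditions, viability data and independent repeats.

Before I call a lower signal lower uptake, is there a reason the droplets themselves would differ in brightness? That can happen when a drug is packed into the oil layer with the dye. Curcumin dims DiD that way despite their distant spectra, and a loaded emulsion then cannot be read against an empty one without a brightness comparison.

Here, though, every well was dosed from one vial, and its droplets carry only dye. The antibody was applied to the cells, and it is a large water-soluble protein that will not dissolve in the oil. Both groups received equally bright droplets, so there is no formulation pair to compare and no reason to replace DiD.

I will do the ordinary analysis. I will gate live single cells, subtract each condition's unstained median, and divide treated by isotype control within each repeat. Then I will summarize those ratios with a confidence interval. If the decrease is consistent, I will report that the antibody reduces the amount of emulsion the cells bind and take up.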